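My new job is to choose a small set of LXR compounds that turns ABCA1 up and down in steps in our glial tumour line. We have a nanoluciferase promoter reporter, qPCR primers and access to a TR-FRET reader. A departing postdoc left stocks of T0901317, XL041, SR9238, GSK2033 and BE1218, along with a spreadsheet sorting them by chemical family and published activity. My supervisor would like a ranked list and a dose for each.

The spreadsheet cannot give me the order, because close analogues favour different receptor-coregulator complexes. BE1218, GSK2033 and SR9238 are related and have all been called inverse agonists, yet BE1218 can partially activate an astrocytoma ABCA1 reporter that the other two suppress. I will provisionally treat it as an intermediate inducer and let our cells decide.

First, I will run 24-hour concentration-response curves in our own line and medium, with vehicle and T0901317 alongside. I will start at or below 1 µM, since SR9238 and XL041 can spuriously raise nanoluciferase signal above that.

Next comes the step that matters most. I will calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle) and keep the sign. A plateau near 100 means a full agonist, a lower positive plateau means a partial agonist, and a negative value means a suppressor. Groups follow the response at the dose we will use, and differences within replicate error stay unranked.

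For support, I will measure SRC1 coactivator recruitment to each isoform by TR-FRET, giving more weight to LXRβ, whose potency tracks ABCA1 potency better. Efficacy must come from cells, because full recruitment can accompany partial induction. I will retest non-recruiters against 3 µM 24-hydroxycholesterol to reveal antagonism. A corepressor assay alone would mislead me, since SR9238 displaces corepressors as agonists do but suppresses transcription.

Then I will check endogenous ABCA1 mRNA and viability. Anything below vehicle gets called a suppressor, since it might simply be blocking endogenous sterols, even in stripped serum. Before crediting LXR, I must remember that T0901317 also activates PXR, and GSK2033 reportedly activates PXR, FXR and RXR.

The BE1218 expectation rests on limited tumour-line evidence and conflicts with earlier reports. My list will need rechecking in primary cells, at other promoters and in animals, and liver lipogenesis would need its own assay.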